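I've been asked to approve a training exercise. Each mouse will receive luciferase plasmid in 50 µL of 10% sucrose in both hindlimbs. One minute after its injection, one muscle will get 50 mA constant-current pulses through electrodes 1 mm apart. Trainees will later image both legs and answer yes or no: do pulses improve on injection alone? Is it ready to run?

I notice a gap between setting up a favourable condition and exploiting it. Tissue tends to restore itself during such gaps, so the benefit comes out smaller than it could be.

That will happen here. Sucrose's conductance drop is about 40% gone after a minute and over by five, probably through ion entry and fluid spread. The field weakens accordingly, and our minute should cost around half the expression. If we wanted maximum yield, I'd insist on immediate pulses.

Could that loss change the trainees' answer? It would have to bring the pulsed leg down to the level of the unpulsed one, and pulses delayed this long still beat injection alone by a wide margin. Nobody is estimating the best achievable gain. I'll approve the exercise as written.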